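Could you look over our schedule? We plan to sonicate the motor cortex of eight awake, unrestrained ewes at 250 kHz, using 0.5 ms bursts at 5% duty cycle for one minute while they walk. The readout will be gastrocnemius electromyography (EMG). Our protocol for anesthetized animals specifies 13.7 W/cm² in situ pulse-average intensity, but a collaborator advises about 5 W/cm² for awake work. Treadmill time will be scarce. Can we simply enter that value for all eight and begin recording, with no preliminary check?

No, each ewe still needs a short test. Your collaborator is right to steer you away from 13.7 W/cm², which sets off head shaking or abrupt movement in most awake ewes. Most end up comfortable enough to stay undisturbed near 5 W/cm², but an occasional animal needs much less. The number tells you what to plan for and cannot clear an individual.

Multiply free-water intensity by 0.256 to estimate the value inside a sheep's skull at this frequency. Your proposed setting therefore corresponds to about 19.5 W/cm² in water. Apply your pulsing at that level for roughly ten seconds. If the ewe reacts, decrease it and try again until she doesn't, then write down her setting. This takes little time compared with losing a session.

You can count on suppression being detectable at tolerated doses, although equal effectiveness with the full dose is unproven. Expect contralateral EMG amplitude to dip by roughly 5% in most animals and recover within two minutes. Put the tests ahead of the first recording, and give all eight their own settings.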